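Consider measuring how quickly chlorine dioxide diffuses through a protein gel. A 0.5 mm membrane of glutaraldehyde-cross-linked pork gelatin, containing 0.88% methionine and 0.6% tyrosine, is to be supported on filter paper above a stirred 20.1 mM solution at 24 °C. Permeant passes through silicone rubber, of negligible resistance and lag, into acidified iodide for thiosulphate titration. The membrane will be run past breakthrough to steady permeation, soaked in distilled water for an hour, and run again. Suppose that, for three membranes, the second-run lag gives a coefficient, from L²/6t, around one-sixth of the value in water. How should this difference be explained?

Let's start with what the titration sees, which is iodine released by oxidant reaching the receiver. Chlorite and other ions cannot readily cross silicone, so we are following chlorine dioxide. Its lag reflects both travel and any storage or consumption along the way. With a rough aqueous coefficient of 1.5 × 10⁻⁵ cm²/s, an unhindered 0.5 mm layer would give about 30 seconds. Our result implies about three minutes.

Could leftover reactive groups supply that delay? The stated tyrosine and methionine amount to roughly 30 and 60 mmol per kilogram, so consumption should matter in the first run. But to mimic a sixfold slowing in the second, we would need a remaining fast sink comparable to the 20 mM feed or larger. Reaching steady permeation means that this capacity has been largely exhausted, and distilled water cannot regenerate oxidised residues. Slowly reacting groups could persist, but a steady first-order loss lowers the flux and actually shortens the lag. Residual reaction is therefore a poor explanation.

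We should also consider path length. Swelling alone would have to take the membrane from 0.5 to about 1.2 mm, which is unlikely to go unnoticed in a cross-linked gel. Modest swelling or wet filter paper could add some delay and affect the exact factor, so we should use the wet thickness and run a paper-only blank. Neither is likely to account for the whole gap.

We should explain the difference mainly as physically hindered diffusion. The cross-linked protein network obstructs the molecule, lengthens its route and reduces the mobility of nearby water. The value, roughly 2.5 × 10⁻⁶ cm²/s, is a reasonable effective coefficient for the already oxidised gel, while chemical consumption explains the extra delay in the first run. A third run should give about the same lag as the second.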